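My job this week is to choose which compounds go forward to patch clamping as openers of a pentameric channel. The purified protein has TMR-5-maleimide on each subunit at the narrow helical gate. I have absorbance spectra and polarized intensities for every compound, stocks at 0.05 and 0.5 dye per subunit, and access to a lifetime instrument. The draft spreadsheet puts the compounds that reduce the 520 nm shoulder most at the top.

That ranking could send the closers forward. It assumes that fewer stacked dyes means a wider gate, but this dye has almost no linker. A tight gate may prevent face-to-face pairing, while a loosened one permits it. Real openers could be sitting at the bottom of the sheet.

I will rebuild the shortlist from homo-FRET, which depolarizes emission when dyes are near each other. For each compound and stock, I need r = (IVV − G·IVH)/(IVV + 2G·IVH), where G = IHV/IHH. Then I take the gap, r(sparse) − r(heavy). Compounds that shrink it relative to vehicle are my candidate openers.

Two checks decide whether each candidate stays. Its sparse anisotropy must barely move, or it may be acting directly on the dye. Its mean lifetime must match vehicle in both stocks, or quenching could explain the gain.

I will keep the shoulder as a supporting column. The reversed trend is not established across proteins, so I will run known open and shut controls to learn its direction here before booking the patch rig.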